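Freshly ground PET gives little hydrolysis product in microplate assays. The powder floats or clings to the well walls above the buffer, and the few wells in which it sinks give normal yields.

This is almost certainly a wetting problem. Fresh PET powder is hydrophobic, traps air and carries static, so most of it never meets the enzyme. PET is denser than water and sinks once wetted, and your normal wells show that the enzyme and polymer are fine.

- Wet the powder in bulk with a little ethanol, then wash it three times with buffer, spinning it down each time. Keep it wet afterwards, and keep residual ethanol below about 1%.
- Dispense it as a slurry, around 10 to 20 mg/mL, through wide-bore tips while stirring continuously. Dry and weigh a few water-rinsed aliquots to check that the dose is even.
- Spin the plate at about 2,000 g for two minutes before adding enzyme, and shake gently enough that powder isn't thrown up the walls.

If some still floats, try about 0.01% Triton X-100 or Tween 20. Surfactants can raise or lower activity, so use the same amount in every well and blank. Triton absorbs in the UV, and cutinases can hydrolyse Tween, so check the background.

One plate comparing dry, prewetted and prewetted plus surfactant powder, each with no-enzyme controls, will settle it. Pick the simplest treatment that matches the wells that sank. If scatter persists, sieve out the finest dust or switch to punched discs of amorphous film.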